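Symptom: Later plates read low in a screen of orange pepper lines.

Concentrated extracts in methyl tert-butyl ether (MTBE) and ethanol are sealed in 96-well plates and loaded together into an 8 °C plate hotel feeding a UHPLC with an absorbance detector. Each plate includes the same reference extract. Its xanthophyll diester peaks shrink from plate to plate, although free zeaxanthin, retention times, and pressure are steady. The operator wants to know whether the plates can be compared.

Likely cause: The diesters are coming out of solution while the plates wait. A cooled hotel acts like a cooled vial tray, where half the signal can vanish in several hours despite the MTBE. An injection volume fault should also affect free zeaxanthin.

Confirmation: Crystallization is an inference, and each ester needs checking. Let an affected plate reach room temperature while sealed, mix it, and reinject the reference. A restored peak supports precipitation.

Remedy: Set both the hotel and the injection compartment to 20 °C. Guard against oxidation with 0.1–0.2% butylated hydroxytoluene in the extraction solvent. Keep extracts dry at −20 °C until their run, then dissolve in one volume of MTBE, add two of ethanol, and filter. Rerun the affected plates. Scaling to the reference is unreliable because rich and dilute wells probably lose different fractions.

Verification: Sample the richest extract every hour across the longest planned wait. Fit area against hours and express drift as 100 × slope / intercept. If a decline persists, dilute or raise the MTBE share while peak shape remains acceptable.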